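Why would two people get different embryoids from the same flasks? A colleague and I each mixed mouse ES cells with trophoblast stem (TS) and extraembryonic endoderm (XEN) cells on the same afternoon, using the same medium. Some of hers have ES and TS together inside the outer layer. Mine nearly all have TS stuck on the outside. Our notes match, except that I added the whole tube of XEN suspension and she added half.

XEN cells adhere to ES cells more firmly than TS cells do, so the embryo-like arrangement depends on XEN running short early on. Given roughly five XEN per microwell, some ES surface stays bare, TS docks there, and XEN later extends over the pair. Given roughly ten, XEN can take the whole surface. Identical cells can thus build different structures, and the outcome is mostly fixed after the first day.

Your extra half tube is the likely cause. Count the suspensions and divide by the number of microwells. Give every condition five ES and thirteen TS per microwell, then try four, six, eight and ten XEN.

Label the three lineages at 24 and 72 hours. Early gaps in the XEN are fine, whereas early closure around ES suggests an overdose. Keep whichever amount most often ends with ES touching TS and both enclosed. Judging by the outer layer would favour the wrong condition.

Not every lab sees this, and the numbers are approximate, so confirm it side by side.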